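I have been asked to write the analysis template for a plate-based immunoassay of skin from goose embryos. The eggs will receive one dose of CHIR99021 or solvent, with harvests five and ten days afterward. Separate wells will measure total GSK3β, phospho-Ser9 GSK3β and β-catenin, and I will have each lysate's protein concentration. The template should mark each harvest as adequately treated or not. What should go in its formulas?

My first decision is the denominator, and it can't be GSK3β. On western blots of this tissue, its signal is reduced from four to twelve days after dosing, which covers both harvests. It later recovers or overshoots, and the reason for the dip is unknown. Moving to plates gives me no grounds to assume it stays level, though I need to see what these wells report.

I will divide each reading by the amount of protein added and compare treated with solvent replicates from the same day. Total GSK3β gets a column, but no pass condition in either direction.

Phospho-Ser9 gets its own column too. If it stayed unchanged while the total halved, their ratio would double with no extra phosphorylated protein. The drug competes with ATP and doesn't need that phosphorylation anyway.

GSK3 marks β-catenin for destruction, so raised β-catenin is the condition to try first. If it clears the scatter among solvent replicates, the template will use it. If it is ambiguous, I will blot LEF1 and c-Myc before marking the harvest.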